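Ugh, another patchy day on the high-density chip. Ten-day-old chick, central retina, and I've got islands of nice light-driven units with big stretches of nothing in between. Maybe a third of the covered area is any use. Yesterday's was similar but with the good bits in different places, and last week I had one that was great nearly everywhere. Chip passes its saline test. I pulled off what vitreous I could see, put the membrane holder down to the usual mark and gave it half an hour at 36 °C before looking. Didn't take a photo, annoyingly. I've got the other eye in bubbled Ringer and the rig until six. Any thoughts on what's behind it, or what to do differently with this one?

My best bet is uneven contact from leftover vitreous. Good islands that move between preparations, on a chip that passes its test, fit that well. Chick vitreous is nearly invisible, and even a thin film keeps cells too far from the electrodes. Next I'd suspect curling or trapped fluid, then handling damage. In chick, even a small injury can start spreading depression, a slow wave of depolarisation that can suppress responses across the piece.

If the first piece is still mounted, photograph it against the activity map and lower the holder one small step. Units appearing within minutes point to contact. Silent patches matching forceps marks or cloudy tissue suggest damage, and an advancing milky front suggests spreading depression. Spontaneous spikes without light responses suggest injured or bleached photoreceptors.

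For the second eye, I'd do this:

1. Open it now if it's still whole, so oxygen reaches the retina. Work in dim light and keep spare pieces dark in bubbled Ringer at room temperature.
2. Grip the vitreous near the edge and peel it away as one sheet, cutting around the pecten rather than pulling on it. Sweep fine forceps just above the surface, and keep peeling if the retina follows them.
3. Cut pieces about 3 mm across, away from the pecten, handling only the edges. Small pieces lie flatter. Choose areas that haven't folded, even if that means going smaller, and leave a rounded outline without notches or slits, since corners tend to start those waves.
4. Lay one ganglion cell side down and wick away the fluid until it settles, then add the holder and refill promptly.
5. Set the holder by activity, since the right height varies with the tissue. Stop when small steps no longer add units, and back off if firing surges or fades.
6. Perfuse at around 4 mL/min and check spontaneous spikes at ten minutes. If coverage is good, allow 30 to 45 minutes before testing light responses. If it's still patchy, switch pieces.

If the vitreous won't lift, try a few minutes of dilute collagenase and hyaluronidase on a spare piece and rinse well. Should everything still be patchy by four, record from the best islands, which are fine for single-cell properties, though not for density estimates.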